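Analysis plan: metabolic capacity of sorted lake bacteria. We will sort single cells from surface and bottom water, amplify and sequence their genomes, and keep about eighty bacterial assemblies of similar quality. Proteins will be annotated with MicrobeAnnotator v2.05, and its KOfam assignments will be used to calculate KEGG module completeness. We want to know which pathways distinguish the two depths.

Remove calls to KEGG Orthologs (KOs) lacking bit score thresholds in our KOfam release, then recalculate completeness. This annotator accepts them unfiltered, so weak hits inflate scores and can complete short modules.

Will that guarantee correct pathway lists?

No. Removal also discards real family members.

For profiles with thresholds, we will rescue unannotated proteins whose qualifying hits (e-value at most 1e-5, score at least half the threshold) all name one KO, marking these calls as less supported. We will then compare depths, reporting modules changed by removal as unresolved.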